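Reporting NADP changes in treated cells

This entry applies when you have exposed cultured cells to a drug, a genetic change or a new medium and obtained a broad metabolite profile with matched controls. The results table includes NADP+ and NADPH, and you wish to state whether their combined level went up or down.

1. Hold the claim unless the workflow was validated for both cofactors in comparable samples. Unequal losses between groups can reverse the apparent direction despite good replication.
2. Review precursors and products of NADP-dependent reactions. Inconsistency signals trouble, but consistency is not proof.
3. Prepare about five new replicates per condition, plus protein and spike wells. Old extracts cannot regain lost cofactor.
4. Replace the medium immediately with cold 40:40:20 acetonitrile:methanol:water containing 0.1 M formic acid. This halts enzymes.
5. After about three minutes on ice, add roughly 9 µL of 15% ammonium bicarbonate per 100 µL. Lingering acid destroys NADPH.
6. Centrifuge cold and run same-day targeted LC-MS with separate, fresh curves, because the forms respond differently.
7. Spike each form separately at extraction in both conditions, checking conversion and recovery, (spiked − unspiked) / added. Recovery differences must be well below your effect, or they could explain it.
8. Report both forms, their molar sum per protein, and the fold change with its confidence interval. State any conflict with the profile, and prefer the validated result because its losses were checked.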